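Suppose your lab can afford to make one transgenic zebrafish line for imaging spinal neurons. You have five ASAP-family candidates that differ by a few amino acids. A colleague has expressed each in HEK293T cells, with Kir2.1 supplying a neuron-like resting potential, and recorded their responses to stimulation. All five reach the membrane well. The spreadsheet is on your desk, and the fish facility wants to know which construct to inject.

Before you pick the top row, ask what earned it that position. Each score reflects both how well the sensor reports voltage and how well it tolerates Kir2.1. That channel reduces the response of these indicators and moves their midpoint toward positive voltages. It suppresses them even when it cannot conduct. It probably packs against the voltage-sensing domain, although that contact is inferred.

Now, one amino acid can decide whether a sensor loses a sixth of its signal or two thirds. Expressing scores relative to the parent divides them all by the same number, so the wrong order survives. You could spend months raising fish with your second-best sensor.

Here is what you do. First, bring back all five candidates, since checking only the winner tells you nothing about the others.

Second, replace the channel. Start with chicken Kir2.2, which interferes only weakly with rEstus-NI. That doesn't guarantee a suitable resting potential, so vary the DNA dose and measure it.

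Third, clamp every candidate from −120 to +80 mV, alone and with the replacement. Normalize to −120 mV and fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). Here A is amplitude, Vh is midpoint and k is the slope factor. Don't believe parameters from an almost flat trace.

Fourth, take ΔF = F(−120) − F(+80) and calculate the loss, 1 − ΔF(with channel)/ΔF(alone). You want small losses, small midpoint shifts and the same order of candidates.

Fifth, plot ΔF against current density at −120 mV. If responses scatter and fall as currents grow, use a nonconducting channel to distinguish interference from poor clamp.

Finally, repeat the stimulation assay with the accepted channel and choose from those results. Whether native Kir2.1 levels affect these sensors is unmeasured, so check your choice against an electrode in the neurons too.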